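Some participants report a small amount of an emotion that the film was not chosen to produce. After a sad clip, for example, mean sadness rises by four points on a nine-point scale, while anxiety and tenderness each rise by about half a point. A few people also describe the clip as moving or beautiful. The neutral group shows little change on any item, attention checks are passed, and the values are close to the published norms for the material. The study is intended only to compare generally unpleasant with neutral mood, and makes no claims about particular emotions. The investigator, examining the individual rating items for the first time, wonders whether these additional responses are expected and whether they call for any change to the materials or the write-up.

Yes, these responses are expected, and the materials need no change. Films rarely produce a single emotion in isolation. Sad clips usually show loss or attachment, so a little anxiety and tenderness come with the sadness, and people often find such scenes moving or beautiful while still feeling sad.

The pattern here is that of a successful induction. Sadness rises about eight times as much as either secondary emotion, the neutral group is stable, participants are attending, and the values agree with the published norms. Since the intended comparison is between generally unpleasant and neutral mood, the slight anxiety is consistent with the aim, and half a point of tenderness is too little to undermine it. Swapping clips would mean giving up validated material for something likely to have its own mixture.

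The write-up needs only ordinary reporting:

- Give the planned manipulation check as the main result, with the group difference, its confidence interval and an effect size.
- List means and standard deviations for all items by group, before and after the film, in the supplement, and cite the norms.
- Describe the condition as negative mood induced by a sad film, which tells readers what was used without claiming an effect specific to sadness.

A suitable sentence would be: "The negative film increased sadness by approximately four points on a nine-point scale, with small increases in anxiety and tenderness (approximately 0.5 points each), consistent with published norms; ratings in the neutral group changed little."

Participants who called the clip moving or beautiful should stay in the analysis, because excluding people for their reaction to the film would compromise the randomised comparison. There is also no reason to enter anxiety or tenderness as covariates, since both are products of the manipulation and adjusting for them could remove part of the effect of interest. The investigator can go ahead with the study and analysis as planned.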